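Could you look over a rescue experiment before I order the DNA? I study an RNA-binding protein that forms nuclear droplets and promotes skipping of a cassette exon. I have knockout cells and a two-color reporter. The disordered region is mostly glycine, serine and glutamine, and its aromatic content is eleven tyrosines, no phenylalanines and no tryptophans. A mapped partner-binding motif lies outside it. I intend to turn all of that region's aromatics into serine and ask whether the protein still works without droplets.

Your design is a sensible first mutant, so order it.

Replacing every aromatic causes trouble when it sweeps up several residue types with different jobs. In TDP43, changing phenylalanines alone blocks condensation and leaves most splicing, whereas a blanket substitution also removes two tryptophans that support splicing from outside the conserved helix. Your region has only tyrosine. Replacing all its aromatics is already a single-type substitution, and there is no rarer type to preserve or test separately.

1. Build the eleven-site serine mutant, leaving the binding motif unchanged. Prepare wild type, a disordered-region deletion and an RNA-binding deletion with the same tag, so you can judge how serious any partial defect is.
2. Check that the mutant reaches the nucleus, then compare its foci with wild type over the same range of nuclear concentrations. Lower expression alone can make a protein look diffuse.
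3. Purify both full-length proteins and look for droplets at and above the cellular concentration, with and without RNA. You need to establish that tyrosines drive condensation in this particular protein.
4. Express each construct in the knockout. For every cell, divide the skipping-dependent color by the constitutive color, and plot the ratio against tag abundance. Compare the curves where expression overlaps.
5. Make stable lines with near-physiological expression and assay endogenous exons, because a reporter can give a different verdict from native targets.

If droplets disappear and skipping survives, you have evidence that detectable condensation is unnecessary for this activity, although assemblies below the resolution of your microscope could persist. If both disappear, report that the tyrosines matter and that a role for condensation is possible. As with any loss-of-function mutant, failure by itself does not identify the mechanism. Neither outcome is a reason to delay the construct you have planned.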